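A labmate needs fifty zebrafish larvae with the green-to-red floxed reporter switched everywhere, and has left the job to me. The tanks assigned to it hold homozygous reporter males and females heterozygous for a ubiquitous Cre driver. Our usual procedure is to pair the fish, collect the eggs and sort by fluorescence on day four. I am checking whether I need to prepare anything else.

Too little Cre is a real risk when the enzyme comes from a single injection of protein, which is never replenished and needs about 1 ng per zygote. Here the mothers carry a ubiquitous driver and supply Cre to their eggs themselves, so there is no injected dose to get wrong. Even offspring that do not inherit the driver should convert fully. I will set up the cross as usual, collect spare eggs to cover ordinary losses, and keep the healthy larvae that are uniformly red with no remaining green.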